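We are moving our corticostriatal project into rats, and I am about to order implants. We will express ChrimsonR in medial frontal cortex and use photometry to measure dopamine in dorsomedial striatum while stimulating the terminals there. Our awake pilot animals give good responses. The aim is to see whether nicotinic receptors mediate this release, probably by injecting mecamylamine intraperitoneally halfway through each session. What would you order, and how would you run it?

Order optofluid cannulas, which carry both a fiber and a drug channel, and apply the antagonist at the recording site. In mice, even 10 mg/kg systemically can miss this optogenetic response despite suppressing sensory-evoked dopamine, whereas local delivery removes over half. A negative injection result in your rats would be hard to trust.

Record about 7.5 minutes of baseline, stimulating every 30 seconds. Infuse fresh, filtered mecamylamine, 2 µg/µL in sterile saline, at 0.06 µL/min for about 10 minutes, then repeat the recording. Each rat should also have a matching saline day, with the order counterbalanced. Find the peaks within two seconds of stimulation, calculate 100 × post-infusion peak / baseline peak, and compare drug with saline within animals.

These are mouse settings, so establish in a pilot whether they suit rats. Include a check that evoked acetylcholine survives the infusion, because mecamylamine this concentrated may also block NMDA receptors and weaken the cortical drive itself.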